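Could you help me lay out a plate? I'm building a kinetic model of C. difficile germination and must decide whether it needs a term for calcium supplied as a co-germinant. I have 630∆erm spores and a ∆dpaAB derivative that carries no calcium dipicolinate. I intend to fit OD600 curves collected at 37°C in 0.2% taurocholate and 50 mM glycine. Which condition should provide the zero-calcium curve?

These spores germinate in taurocholate and glycine with no calcium supplied, even without their store, but EGTA inhibits them from around 2–10 µM. A chelated curve would therefore build an unsupported co-germinant requirement into your model. Use ∆dpaAB in ordinary buffer, expecting only a 10–15% OD600 fall in an hour. Study depletion apart from the fit: find the lowest EGTA dose that largely blocks germination, then compare nothing, EGTA, equimolar CaCl2, and both. Trace calcium may still signal, so name your variable "added calcium" and allow germination when it equals zero.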